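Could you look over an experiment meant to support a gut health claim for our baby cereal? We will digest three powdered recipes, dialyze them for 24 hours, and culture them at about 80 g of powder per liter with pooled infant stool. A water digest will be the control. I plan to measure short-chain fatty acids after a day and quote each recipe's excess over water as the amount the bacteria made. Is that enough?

You also need a sample from every vessel immediately after inoculation. Such cultures often differ in acids from the outset, probably through carryover from the digests despite dialysis. Subtracting water at the end leaves that head start in your figure, where it gets credited to the bacteria.

For each acid, first try (cereal final − cereal initial) − (water final − water initial), using each recipe's own readings. This measures extra net change, since microbes also consume acids. Report the initial values too, and claim increased acid accumulation only for recipes that gain more than the control.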